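Dear colleague,

An ecologist might expect antibiotics to leave a lasting mark on the bacteria in a fish tank. But soon after low doses stop, the water can look ordinary again, possibly through water exchange, even while the fishes' skin communities remain altered.

Yeast geneticists meet something similar when they hold cells in meiotic arrest. Some mutants with poor chromosome pairing catch up during the wait, probably by accumulating the DNA breaks they lacked. In each case, delay makes a disturbance look mild.

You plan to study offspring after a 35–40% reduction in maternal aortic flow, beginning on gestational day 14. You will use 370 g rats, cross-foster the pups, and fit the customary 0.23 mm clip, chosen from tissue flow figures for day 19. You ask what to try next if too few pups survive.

Before adding dams, notice that your setting rests on an aftermath. Living systems can regain function while early harm persists. Day 19 flow resembles the cleared water, and the dam, like the yeast, has probably been catching up. Lost fetuses stay lost, and you would wrongly blame a moderate restriction.

That clip actually cuts distal aortic flow by about 85% on placement. Try 0.43 mm, and order 0.38 and 0.48 mm too. In pilot dams, record distal flow with a transit-time probe for ten minutes before clipping and five after, adjusting until it falls by 35–40%. Then check litter size and blood pressure afresh, since neither better survival nor the usual hypertension is assured.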